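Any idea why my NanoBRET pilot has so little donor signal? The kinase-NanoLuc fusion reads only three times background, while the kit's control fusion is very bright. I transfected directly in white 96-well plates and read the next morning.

Most likely your fusion is poorly expressed. The bright control shows that the substrate, reader and transfection method work. I'd check these in order:

1. The construct or DNA prep may be faulty. Sequence the whole plasmid, checking the promoter, start codon and junction frame, and look for a leftover stop codon before a C-terminal NanoLuc. Confirm the concentration and use a transfection-grade prep.

2. There may be too little donor DNA. Protocols often dilute it 1:10 or 1:100 with carrier or acceptor plasmid, which can be too much for a weak expresser. Compare undiluted, 1:3 and 1:10 at constant total DNA, reading at 24 and 48 hours.

3. The fusion may be unstable. Recovery after four to six hours in 10 µM MG132 suggests degradation. Move NanoLuc to the other end, and coexpress any required partner, such as the cyclin for a CDK.

4. The kinase may be toxic. Suspect this if cells round up or more DNA gives less light, and try a weaker promoter or earlier reading.

One plate can cover the titration and MG132 test. Leave out tracer and extracellular NanoLuc inhibitor, and include the control well away from your samples, since its light can bleed into neighboring wells. Choose the lowest DNA dose that gives a solid signal. If neither orientation works, try the kinase domain alone, or move the unchanged fusion into a vector with a different 5′ untranslated region. A vector can limit one coding sequence far more than another, so a bright control in the same backbone doesn't rule that out.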